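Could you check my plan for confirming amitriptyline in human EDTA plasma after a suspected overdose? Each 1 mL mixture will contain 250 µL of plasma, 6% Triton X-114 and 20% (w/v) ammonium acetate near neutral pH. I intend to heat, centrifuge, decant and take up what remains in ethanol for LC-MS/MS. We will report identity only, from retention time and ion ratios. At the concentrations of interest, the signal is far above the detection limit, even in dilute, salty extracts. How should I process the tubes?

You can decant as planned. With this surfactant near neutral pH, 20–30% ammonium acetate can leave the surfactant-rich phase between two aqueous layers. Pouring then removes only the top one, and the bottom one stays with the extract. That matters when a result depends on the extract's volume or concentration, since there is only about 100 µL of it and each extra 10 µL adds about a tenth to its apparent volume.

Your result depends on neither. You need a retention time and ion ratios, and your signal stays ample in a dilute, salty extract. Some retained liquid will not change the identification.

1. Combine 250 µL of plasma, 50 µL of internal standard, 300 µL of 20% Triton X-114 and 200 mg of ammonium acetate. Bring the mixture to about 1 mL with water, and check that it is near neutral pH.
2. Prepare drug-free plasma and plasma spiked with amitriptyline in the same way. These give you a check for interference and a reference in the same matrix.
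3. Vortex for 5 minutes, and then heat at 60 °C for 20 minutes.
4. Centrifuge at 10,000 g for 5 minutes at 25 °C.
5. Pour off the upper aqueous liquid, keeping the viscous phase in the tube.
6. Add 500 µL of ethanol, mix thoroughly and inject, with a solvent blank before the patient's sample to check for carryover.
7. Compare the retention time and ion ratios with those of the spiked plasma, using your laboratory's acceptance limits.

There is no need to change the salt level or add a transfer step for this purpose. Decant as usual, and report amitriptyline as identified if the criteria are met and the blanks are clean.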